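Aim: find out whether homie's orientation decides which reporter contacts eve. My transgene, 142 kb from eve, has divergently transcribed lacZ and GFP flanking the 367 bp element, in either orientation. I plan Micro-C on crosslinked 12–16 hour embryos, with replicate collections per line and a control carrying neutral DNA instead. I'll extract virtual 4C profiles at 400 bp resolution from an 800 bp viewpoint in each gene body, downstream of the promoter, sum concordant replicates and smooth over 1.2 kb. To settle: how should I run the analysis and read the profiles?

Let's draw lacZ and GFP pointing away from homie, and ask whether our choice of viewpoints could manufacture a preference. An 800 bp window covers only four or five nucleosomes, so the two may differ in recovery, and one closer to homie may collect more contacts. But those biases stay with the reporter when homie flips. To fake a reversal, they would have to reverse too, which is unlikely with identical windows in every line. Sliding the windows along each gene is an easy check.

We might also worry about reads from sequence shared with endogenous eve, including homie. Our gene-body viewpoints are unique, so unique mapping largely deals with that, and the neutral control shows the background at this distance.

So we can proceed as planned. We align to each line's insertion-containing genome, remove duplicates and ambiguous pairs, and normalise each profile to its viewpoint's total cis contacts. We then sum unsmoothed counts over a fixed eve interval, subtract the matching control, and compare lacZ with GFP in each replicate before pooling. The 1.2 kb smoothing is for display and suits a domain roughly 16 kb wide. We should expect one reporter to show greater enrichment across eve, with the preference switching when homie is inverted relative to the reporters. That switch would show that orientation decides the partner, even if the other reporter retains some contact. If the same reporter wins both ways, position or reporter sequence is the better explanation.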